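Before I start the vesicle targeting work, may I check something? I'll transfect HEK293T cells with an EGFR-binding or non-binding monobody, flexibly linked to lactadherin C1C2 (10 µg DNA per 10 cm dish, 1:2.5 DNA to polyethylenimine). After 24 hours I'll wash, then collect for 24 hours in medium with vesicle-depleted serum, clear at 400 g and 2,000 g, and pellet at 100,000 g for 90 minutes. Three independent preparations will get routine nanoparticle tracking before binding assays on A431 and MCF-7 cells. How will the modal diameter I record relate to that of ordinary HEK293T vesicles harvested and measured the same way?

Nanoparticle tracking is standardised on dispersed, roughly spherical beads and converts diffusion into hydrodynamic diameter. Applying it to an ultracentrifuged pellet assumes that the particles remain compact and separate, and that most of those counted are vesicles.

The fusion protein could in principle enlarge or reshape them. However, a monobody is about 10 kDa and C1C2 roughly 40 kDa, together extending some 5 to 10 nm from a membrane already covered in proteins and glycans. Adding even 10 to 20 nm to the diameter would require a dense coat projecting beyond that layer, and partial coverage should add only a few nanometres. C1C2 binds phosphatidylserine peripherally, and the monobody is monovalent, so marked remodelling is unlikely. HEK293T vesicles also carry little EGFR through which the binding version could bridge them.

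Transfection carryover tests the other assumption, because DNA-polyethylenimine complexes can pellet at 100,000 g and scatter light like vesicles. To move the mode, though, they would have to rival the vesicles in number within a narrow size range. Most free complexes leave with the medium change and wash, much of the remainder stays associated with cells, and large aggregates are removed during clearing. Survivors tend to be broadly sized in serum-containing medium, so they are more likely to affect the count or upper tail than to displace the main peak.

The modal diameter should therefore be essentially the same as that of ordinary HEK293T vesicles handled identically, roughly 100 to 150 nm, for both binding and non-binding constructs. Any true increase is likely to lie within the usual variation between preparations of roughly 10 to 20 nm. An unchanged size is fully compatible with successful monobody display.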